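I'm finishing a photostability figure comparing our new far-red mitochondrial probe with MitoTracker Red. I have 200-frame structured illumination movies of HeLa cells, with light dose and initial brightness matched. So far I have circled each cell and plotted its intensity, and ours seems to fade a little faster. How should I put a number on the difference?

Remeasure first, because that order could reverse. During illumination, MitoTracker Red can migrate into the endoplasmic reticulum and still shine inside your circles, sustaining or even lifting the curve. Generate a new Otsu mask of mitochondria for each frame, checking that it keeps dim ones and rejects reticulum. On data without frame rescaling, calculate the masked mean minus background, relative to frame one. Show this beside your existing curves, quoting frames to 20% loss and the fraction finally left. Give extramitochondrial fluorescence and mitochondrial widening their own panels, and make sure your conclusion withstands small threshold shifts.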